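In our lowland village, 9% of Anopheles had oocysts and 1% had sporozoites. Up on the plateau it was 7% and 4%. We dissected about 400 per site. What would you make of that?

My best guess is that mosquitoes pick up infection about equally often at both sites, but fewer in the lowland live long enough to become infectious. The oocyst rates, about 36 versus 28 mosquitoes, are statistically indistinguishable. The sporozoite difference, about 4 versus 16, is probably real (p around 0.01), though its size is uncertain. Warmth normally speeds parasite development, which should favour the lowland, so the direction is interesting.

A younger lowland population could reflect nets, spraying or hot, dry conditions shortening life. A recent burst of emergence could also do it, although that should dilute the oocyst rate too. Parity is the quickest check, so examine ovarian tracheoles in 100 to 200 unfed females per site. Clearly lower parity in the lowland would support an age explanation.

Next I would suspect that you are comparing different mosquitoes. A plateau catch rich in long-lived An. funestus, for example, could differ this much from a lowland catch of An. arabiensis. Split the results by species, using PCR for complexes, and by date and collection method. Check whether one or two houses supplied most of the positives, and whether mosquitoes were held before dissection for longer at one site.

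Heat could also give this pattern. In An. gambiae kept above about 28 °C, established P. falciparum infections increasingly fail to reach the glands, however long the mosquito lives. The threshold is uncertain for wild mosquitoes and fluctuating temperatures, but I would pursue it if lowland resting places average above about 28 °C. A few loggers will tell you. Finally, light gland infections are easily missed, so if the dissectors differed, run circumsporozoite ELISA or PCR on heads and thoraces from both sites.

If parity and species match and the gap persists, hold wild fed females from both villages in the same conditions, around 25 °C, with a second lowland batch at its resting place temperatures. Check a sample of each for oocysts after a week, then compare glands from two weeks until prevalence levels off. Fewer gland positives relative to oocyst positives in the hot batch alone would point to heat.

I wouldn't conclude that the lowland is safer yet. Exposure is the sporozoite rate multiplied by the biting rate, so four times as many bites there would erase the difference.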